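Dear student,

Structural biologists use X-ray scattering to locate collagen and muscle filaments by the peaks that each produces. After embedding in Technovit 9100 resin, the filament peaks move and collagen's may be gone. No one has explained that loss, but it shows how a difference created during preparation can be mistaken for a property of the tissue. I thought of this over your outline.

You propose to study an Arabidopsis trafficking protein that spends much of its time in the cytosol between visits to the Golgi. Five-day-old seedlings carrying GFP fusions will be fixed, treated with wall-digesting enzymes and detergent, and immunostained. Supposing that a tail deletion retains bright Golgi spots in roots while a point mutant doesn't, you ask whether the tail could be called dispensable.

Your roots, like that muscle, will be seen only after several treatments, and your free and attached protein may respond as unequally as its two components. The likeness stops short of mechanism. In animal cells, soluble protein is probably rinsed away, so a small attached residue can mimic full targeting. You might thus dismiss a tail that does most of the work. Nor is the point mutant reassuring: equally weak mutants can look different when fixed, and processing can destroy true localization. Labs have had mixed results, so find out what happens in roots.

Please mount living seedlings with an independent red Golgi marker, choosing lines with similar, near-native expression. Keep the faint cytoplasm measurable and the spots unsaturated. Let the marker define the Golgi, subtract background, and work out what percentage of each cell's GFP lies there. Measure 20–30 cells per construct, compare with your fixed roots, and call the tail dispensable for targeting only if its live percentage matches wild type's.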